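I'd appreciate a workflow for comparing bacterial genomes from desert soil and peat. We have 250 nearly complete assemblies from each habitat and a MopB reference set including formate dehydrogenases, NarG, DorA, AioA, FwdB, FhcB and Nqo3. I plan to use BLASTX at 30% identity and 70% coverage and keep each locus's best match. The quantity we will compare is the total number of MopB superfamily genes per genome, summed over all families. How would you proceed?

Your best-match approach suits this question, because you are counting the whole superfamily.

Trouble arises when such labels are used to count a particular enzyme. Apparent Nqo3/NuoG subunits, which lack the metal ligand, can be labeled cytoplasmic formate dehydrogenase even when Nqo3 is a reference, and apparent FhcB can be labeled FwdB. That rests on limited evidence, with no established rate. For formate dehydrogenase prevalence, I would have you check every hit for cysteine or selenocysteine at the ligand position. But Nqo3 and FhcB are themselves MopB members, so moving a gene between those labels leaves your sum unchanged.

I would proceed as follows.

1. Use one fixed reference set for both habitats. Keep Nqo3 and FhcB in it, since they are part of what you want to count.
2. Run BLASTX on the nucleotide sequences with the same settings throughout. This avoids relying on annotations that truncate selenoproteins. Set the output limit high enough to report all loci on a long contig.
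3. Retain matches with at least 30% identity and at least 70% coverage of the reference protein.
4. Group matches that cover the same locus and keep the highest-scoring one, so that a gene resembling several references is counted once.
5. Add up the retained loci in each genome, including members that carry no metal cofactor. Enter zero for genomes without a qualifying hit.
6. Compare the distributions of these totals between desert and peat, and state the references and thresholds in your methods.

You do not need to screen ligands or inspect neighboring genes. Removing sequences for lacking a ligand would actually discard legitimate members and make your totals too low. Run the search as planned, and report the result as MopB superfamily genes per genome.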